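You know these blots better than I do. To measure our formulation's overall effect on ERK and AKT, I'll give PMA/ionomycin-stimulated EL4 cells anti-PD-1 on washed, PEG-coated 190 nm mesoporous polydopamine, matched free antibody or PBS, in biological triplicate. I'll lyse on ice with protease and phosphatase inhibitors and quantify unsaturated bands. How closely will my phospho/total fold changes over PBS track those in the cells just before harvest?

For the blot to misrepresent the cells, either phosphorylation has to change during harvest, or the signal has to stop being proportional to the protein. Phosphates on ERK and AKT turn over within minutes, but prompt lysis on ice with your inhibitors largely preserves them. Unsaturated bands, with background subtracted, should be roughly proportional to the amount present. Dividing phospho by total corrects for the amount of kinase loaded, and dividing by PBS on the same blot cancels the different efficiencies of the two detection antibodies.

I do wonder whether the particles themselves could stimulate the cells, since you have no carrier-only group. But if they did, that would be a real change in phosphorylation, and the blot would report it correctly. It would matter if you wanted to assign the change specifically to PD-1 blockade. You're measuring the overall effect of the formulation, and anything the carrier does is part of that effect.

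Could the particles distort things after lysis, then? Polydopamine can bind protein, but yours is PEG-coated, much of it leaves with the medium, and the remainder should largely pellet when you clear the lysate. To shift the ratio, it would have to remove a substantial share of the kinase from a protein-rich lysate while favouring one phosphorylation state, which is unlikely.

So your fold changes should track those in the cells closely, in both direction and approximate size, within ordinary western blot scatter of roughly 10–30%. A true doubling should read as about twofold, while a 10% change would be hard to resolve in triplicate. You can take the numbers as a fair measure of population-average ERK and AKT phosphorylation at harvest, relative to the stimulated PBS control.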